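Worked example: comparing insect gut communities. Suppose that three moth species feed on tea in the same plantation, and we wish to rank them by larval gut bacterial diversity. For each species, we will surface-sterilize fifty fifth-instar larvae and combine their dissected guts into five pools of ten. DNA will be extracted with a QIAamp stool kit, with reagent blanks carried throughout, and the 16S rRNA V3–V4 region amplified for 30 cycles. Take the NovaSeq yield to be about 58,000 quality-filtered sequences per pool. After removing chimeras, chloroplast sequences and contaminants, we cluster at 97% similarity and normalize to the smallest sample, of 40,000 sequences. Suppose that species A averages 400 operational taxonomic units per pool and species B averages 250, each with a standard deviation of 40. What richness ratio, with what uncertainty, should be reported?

The ratio of the means is 400/250, or 1.6. The pool is the unit of replication, so each mean has a standard error of 40/√5, about 18 operational taxonomic units (OTUs). The relative errors are 4.5% for species A and 7.2% for species B, which combine to about 8.4% for the ratio.

Before accepting this, it is worth asking whether 40,000 sequences reach far enough into the rare bacteria. At that depth, a taxon making up 0.01% of the bacterial sequences is expected four times and detected about 98% of the time. Rarer taxa will sometimes be missed, but both species face the same threshold, and the depth was counted after chloroplast removal. To erase the difference, species B would need about 150 more undetected OTUs per pool than species A. That would require a much longer rare tail, or a dominant symbiont taking most of its reads, and nothing given suggests either. With 100 to 160 reads per observed OTU, sampling is probably adequate, and rarefaction curves from the existing data would show any marked imbalance.

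Spurious OTUs are the other reasonable concern, since caterpillar guts can contain few bacteria. However, pooling ten guts increases the template, blanks identify reagent contaminants, and chimera removal and 97% clustering absorb much of the technical error. What remains should be broadly similar between species and is unlikely to create a gap of 150.

The result to report is therefore a richness ratio of 1.6 for A relative to B, with a standard error of about 0.13 and a 95% confidence interval of roughly 1.3 to 1.9, calculated on the log scale using a t value of about 2.3. It describes observed OTU richness per pool of ten fifth-instar guts at 40,000 sequences in this plantation. Species A ranks above B, while placing the third species requires its own figures.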